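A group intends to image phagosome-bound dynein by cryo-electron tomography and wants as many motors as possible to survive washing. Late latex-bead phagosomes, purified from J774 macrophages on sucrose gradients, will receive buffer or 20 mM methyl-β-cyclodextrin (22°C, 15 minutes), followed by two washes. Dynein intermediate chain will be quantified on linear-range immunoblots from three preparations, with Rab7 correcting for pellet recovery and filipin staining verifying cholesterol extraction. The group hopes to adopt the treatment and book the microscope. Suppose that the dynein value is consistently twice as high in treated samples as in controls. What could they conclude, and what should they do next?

Purified phagosomes have no cytosol from which to recruit dynein, so a real doubling would mean that treated organelles lose fewer motors during incubation and washing. That is possible, but it is a surprising response to cholesterol extraction, since cholesterol-rich domains help organize dynein on late phagosomes, although results on this are mixed across labs. The reported value is also dynein divided by Rab7, and it would double just as neatly if dynein stayed constant while half the Rab7 disappeared.

Linear-range blots rule out saturation, consistency across three preparations makes a loading accident unlikely, and filipin shows that the reagent worked. None of these shows that Rab7 still tracks the number of phagosomes in the pellet. Rab7 is held on the membrane by lipid anchors, and 20 mM cyclodextrin is a harsh treatment that could release it by disturbing the bilayer or accommodating those anchors. The washes would then remove it, reproducibly, in every preparation. Because Rab7 also helps recruit dynein, both proteins could even fall, with Rab7 falling further. The group would then take fewer motors to the microscope while believing they had more.

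The raw band intensities might hint at this, but they cannot separate protein loss from pellet loss. Another membrane protein would be a doubtful substitute, since the membrane itself is being altered. The latex beads offer a better denominator, because cyclodextrin cannot extract them and they can be counted or measured by turbidity.

For now, the group can conclude only that the treatment raises dynein relative to Rab7. Before booking, they should blot both proteins from equal numbers of beads recovered after the final wash, using retained material if its bead content can still be measured. If dynein per bead is about twice as high, the retention is real, and they can adopt the treatment and book, describing what they image as motors on cholesterol-depleted membranes. If dynein per bead is unchanged or lower while Rab7 has dropped, they should abandon the treatment and image buffer-washed phagosomes.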